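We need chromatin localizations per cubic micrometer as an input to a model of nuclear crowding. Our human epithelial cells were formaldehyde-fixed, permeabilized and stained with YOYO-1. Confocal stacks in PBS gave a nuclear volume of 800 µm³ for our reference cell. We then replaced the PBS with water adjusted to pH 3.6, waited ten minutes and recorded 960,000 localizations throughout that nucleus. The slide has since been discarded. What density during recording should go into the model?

Most people would divide count by volume, obtaining 1,200 per µm³. But those two numbers describe different states of the nucleus.

The volume V was measured in PBS. The count N was collected after sudden acidification, which removes roughly 40% of a fixed nucleus's volume within ten minutes, even though low salt suggests swelling. The flashes therefore came from V − 0.4V = 0.6V, giving

density during recording = N/(0.6 × V) = 960,000/480 = 2,000 per µm³.

Report this as an estimate, naming the volume used. The factor rests on limited evidence from one human cell line, so check it by measuring fresh nuclei before and after the same exchange. Uniform contraction would scale lengths by the cube root of 0.6, about 0.84, but rescaling cannot be trusted to recover fine structure.

Since a crowding model needs undistorted chromatin, repeat the recording with slow acidification. Seal stained cells in fresh PBS with 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. Wait three to five hours for a pH near 3.7, and omit the 0.6 factor.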